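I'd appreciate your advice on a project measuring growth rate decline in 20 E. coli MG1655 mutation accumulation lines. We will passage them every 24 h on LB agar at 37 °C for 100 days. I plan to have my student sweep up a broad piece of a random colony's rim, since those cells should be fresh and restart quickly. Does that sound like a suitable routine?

Restreaking from one favored part of a colony is common, but it makes the decline you measure depend on that choice. With your strain and conditions, lines repeatedly taken from the rim grow faster, and survive heat and ethanol less well, than lines taken from the center. A daily single-cell bottleneck does not erase the difference. You would therefore report less decline than a colleague who scooped the middle. Selection for rapid growth at the expanding rim is one possible reason.

Sampling the complete colony gives each region its proportional share, and you can expect growth rates between the two extremes. Call this standardized sampling in your paper, since in simulations it still favors beneficial mutations.

Derive the 20 lines from one colony and freeze the ancestor, then save stocks in 25% glycerol at −80 °C at transfers 50 and 100. Keep your 24 h interval. Have your student mark each plate before spreading, collect the whole colony closest to the mark, mix it well in PBS, and plate a dilution for the next day's single colonies.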